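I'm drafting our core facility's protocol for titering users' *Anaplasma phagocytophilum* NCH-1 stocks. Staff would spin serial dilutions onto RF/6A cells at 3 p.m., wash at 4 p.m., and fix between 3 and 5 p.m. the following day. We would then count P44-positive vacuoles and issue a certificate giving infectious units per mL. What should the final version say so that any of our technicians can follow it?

Insert this instruction: "At 7 a.m. on the second day, 16 h after inoculation, add chloramphenicol to each well to a final 105 µM (34 µg/mL). Do not remove it before fixation."

On your schedule, vacuoles will begin shedding progeny at about 9 a.m. Through the day, the originals empty and small secondary ones appear, so a 5 p.m. fixation would certify a titer roughly fourfold too low. The drug holds the first round intact throughout your fixation window. Make the addition mandatory, and have technicians record its time on the worksheet.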